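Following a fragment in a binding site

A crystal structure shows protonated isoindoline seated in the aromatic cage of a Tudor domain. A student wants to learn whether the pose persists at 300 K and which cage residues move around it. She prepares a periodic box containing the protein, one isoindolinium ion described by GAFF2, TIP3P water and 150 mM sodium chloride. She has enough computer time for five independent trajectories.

This system calls for ordinary protein–ligand molecular dynamics. Minimise it, warm it with the solute restrained, release the restraints gradually and start each production run with fresh velocities. After aligning on the protein backbone, follow the fragment's heavy-atom RMSD, the distances from its nitrogen to the cage rings, and the side-chain dihedrals. Report each trajectory separately, since an average can conceal a departure from the site.

The same fragment needs more care when it serves as a cosolvent near 1 M. Its many copies can then stack on one another in the simulation, positive charge notwithstanding, and reduce the supply of free probes. Mutually repulsive dummy atoms at the ring centres are used to keep such a mixture even.

The student's box holds just one copy, which has no second fragment to stack with. A repulsion acting only between fragments would accomplish nothing, so she keeps the standard topology. Any stacking against the cage belongs to the binding she set out to examine. A persistent pose supports stability over the simulated time, although it does not measure affinity.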